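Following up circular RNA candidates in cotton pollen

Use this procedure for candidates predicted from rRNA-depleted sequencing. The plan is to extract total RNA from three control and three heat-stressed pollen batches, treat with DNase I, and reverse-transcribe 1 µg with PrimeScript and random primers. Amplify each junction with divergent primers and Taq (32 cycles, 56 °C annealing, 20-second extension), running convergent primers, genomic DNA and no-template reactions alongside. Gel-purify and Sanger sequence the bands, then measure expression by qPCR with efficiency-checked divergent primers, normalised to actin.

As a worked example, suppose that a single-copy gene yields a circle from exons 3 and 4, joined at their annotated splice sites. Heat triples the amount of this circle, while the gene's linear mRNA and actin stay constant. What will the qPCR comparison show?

If this comparison gave you a wrong answer despite clean controls, the likeliest culprit would be reverse transcription, because genomic DNA and no-template reactions cannot reveal products made from RNA at that step.

The enzyme could switch templates on linear mRNA and create a false exon 4 to exon 3 junction. Since the linear message is constant, this would add a fixed background and pull the ratio towards one. To reduce threefold to twofold, the background would have to equal the true circle signal in control pollen. That is unlikely here, because switching is infrequent and favours short repeated sequences, whereas your junction lies at annotated splice sites and Sanger sequencing checks that the band matches it. Ordinary linear cDNA won't amplify exponentially with outward-facing primers, and a single-copy gene with the normal exon order offers no genomic template for the junction.

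The enzyme could also travel around a small circle more than once, producing several junction copies per molecule. That can inflate apparent abundance relative to linear RNA and give larger bands on the gel. However, you are comparing the same circle under the same reaction conditions, so the factor should be similar in control and heated samples and cancel in the ratio. It would have to change with treatment to mislead you, and there is no good reason to expect that. Actin's response to heat would normally deserve attention, but it is constant in your example.

Your qPCR should therefore show about threefold more circle in heat-stressed pollen. With efficiency near 100%, the junction will amplify about 1.6 cycles earlier after normalisation to actin, giving a ΔΔCt of about −1.6. RNase R resistance would add evidence of circularity for an uncharacterised candidate, but the procedure as written should recover this increase.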